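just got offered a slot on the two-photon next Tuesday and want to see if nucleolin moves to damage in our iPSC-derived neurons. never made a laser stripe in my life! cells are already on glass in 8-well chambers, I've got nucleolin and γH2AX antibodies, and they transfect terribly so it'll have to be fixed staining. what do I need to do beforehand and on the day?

Treat Tuesday as a pilot to find a dose that gives clean γH2AX stripes, with a short nucleolin time course alongside. Fixed staining works well for this. Two-photon damage needs no sensitiser, and postmitotic neurons wouldn't incorporate BrdU anyway.

Beforehand, ask the facility whether the scope is inverted, fits your chambers and has a heated stage, and whether anyone has damage settings. Check that your glass is coverslip thickness, since a high-NA objective won't focus through a slide. Test both antibodies together on a spare well, making sure they come from different species. Bring warm medium (HEPES-buffered if there's no CO2), PBS and 4% PFA, and arrange somewhere nearby to fix.

On the day, start around 780 to 800 nm with a high-NA 40x or 60x objective. Find nuclei by transmitted light, focus midway through them and scan one thin line across each, avoiding nucleoli. Power doesn't transfer between rigs, so use a spare well to find where visible marks or bubbles appear, then try roughly 25, 50 and 75% of that power, keeping zoom, speed and repeats constant. Aim for 20 to 30 nuclei per dose and leave untouched neighbours as controls. Work near a well corner and save overview images so you can find them again.

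Use separate wells for about 2 to 5, 10 and 30 minutes, since recruitment may be brief. Stripe the longest time point first and fix everything together, so PFA fumes don't reach live cells. Fix for 15 minutes, permeabilise in 0.2% Triton for 10, then block and stain, pipetting gently because neurons peel easily.

Choose the lowest dose giving continuous γH2AX stripes without filling the nucleus, and compare nucleolin in the stripe with nearby nucleoplasm, excluding nucleoli. Also look for general release from nucleoli, a known stress response. If γH2AX works but nucleolin shows nothing, next try a higher dose or a brief, gentle Triton extraction before fixing. Bright nucleoli can also hide a real stripe, so if they dominate, try releasing nucleolin with 40 nM actinomycin D for 1 hour before irradiation. That dose mainly inhibits RNA polymerase I, while high doses also block polymerase II and may impair recruitment. It may not help for nucleolin in neurons, so include drug-free and drug-only wells to check release and background γH2AX.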